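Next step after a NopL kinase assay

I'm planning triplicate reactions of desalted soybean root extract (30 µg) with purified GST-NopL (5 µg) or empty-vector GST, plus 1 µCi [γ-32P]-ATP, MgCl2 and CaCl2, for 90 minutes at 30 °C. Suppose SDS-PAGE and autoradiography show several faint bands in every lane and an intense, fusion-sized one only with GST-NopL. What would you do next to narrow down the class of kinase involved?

The label starts on ATP's terminal phosphate and can end up on NopL, GST or root proteins, or be released by ATPases and phosphatases. Free ATP and phosphate run off with the front, so the gel retains essentially the protein-bound share.

Could your intense band be a root protein? Endogenous labelling explains the faint bands, but the GST lanes contain the same extract. NopL would have to strongly stimulate labelling of a protein that happens to match the fusion's size, which is much less likely than phosphorylation of 5 µg of added substrate. The GST control also argues against the tag being the acceptor.

A bacterial kinase could have co-purified with the fusion, although this is unlikely to give such a strong signal, and a lane without extract checks it. Over 90 minutes, ATP consumption and dephosphorylation could also flatten differences between treatments. That matters for measuring inhibition, so choose a time when labelling is still rising.

I would read this as NopL phosphorylation by soybean kinases and run an inhibitor panel next. Preincubate extract with EGTA in excess over calcium, keeping magnesium available, to test calcium dependence; staurosporine for broad kinase sensitivity; genistein for possible tyrosine kinase involvement; and PD98059 or U0126 for the MAP kinase pathway. Use several doses and matched solvent controls, and normalise fusion-band counts to its Coomassie staining. The last two drugs act on upstream MAPKKs, so no effect would not exclude an already active MAPK. Follow any hit with phosphoamino acid analysis and an in-gel kinase assay using NopL.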